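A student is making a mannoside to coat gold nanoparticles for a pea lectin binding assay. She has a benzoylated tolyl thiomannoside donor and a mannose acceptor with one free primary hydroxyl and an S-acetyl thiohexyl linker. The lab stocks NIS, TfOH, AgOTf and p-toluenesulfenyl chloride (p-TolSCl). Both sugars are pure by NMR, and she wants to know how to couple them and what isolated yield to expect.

**1. Should she expect the usual 70–80% if she mixes the sugars and adds promoter?**

No, she could get almost nothing with either NIS/TfOH or p-TolSCl/AgOTf. Her linker is a thioester, and a promoter that attacks the donor's sulfur probably attacks this one too, however far it lies from the hydroxyl.

**2. What should she do instead?**

She should use up the promoter on the donor before adding the acceptor. She stirs the donor in dry dichloromethane with 4 Å sieves, cools to −78 °C, and adds 3 equivalents of AgOTf, then exactly 1.0 of p-TolSCl. Only when TLC shows no donor does she add 0.9 equivalent of acceptor. She warms to −20 °C over an hour and quenches with diisopropylethylamine once the acceptor is gone. This preactivation can give about 70%.

**3. How can she tell whether it works for her sugars?**

The evidence covers few substrates, so she should run a small pilot, weigh the purified product, and confirm its molecular mass and S-acetyl proton signal near 2.3 ppm.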